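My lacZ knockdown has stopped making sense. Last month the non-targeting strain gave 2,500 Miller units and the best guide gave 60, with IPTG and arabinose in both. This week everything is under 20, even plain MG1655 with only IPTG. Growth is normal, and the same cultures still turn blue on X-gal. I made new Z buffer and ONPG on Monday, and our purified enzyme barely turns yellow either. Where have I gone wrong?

Monday's Z buffer or ONPG is almost certainly at fault, since purified enzyme fails too and the cells still turn X-gal blue. I would suspect the buffer first.

1. Check that its pH is 7.0, since a wrong phosphate salt can shift it badly. It should contain 60 mM dibasic sodium phosphate, 40 mM monobasic sodium phosphate, 10 mM KCl and 1 mM magnesium sulfate, with 50 mM beta-mercaptoethanol added fresh. Match the weights to the hydrates on your bottles.
2. Check the ONPG label and concentration. You want the beta-D-galactopyranoside at 4 mg/ml, fully dissolved. If you made it in the new buffer, it could share that fault.
3. Confirm that your stop solution is 1 M sodium carbonate and goes in last, since it both stops the enzyme and deepens the yellow.

The quickest test is purified enzyme in four tubes, covering every combination of your buffer and ONPG with borrowed, working ones. Whichever reagent tracks with failure needs remaking. If you cannot borrow any, remake both with fresh water and clean glassware, using another bottle of ONPG if possible.

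Once induced MG1655 is back to around a thousand units or more, repeat this week's samples. Nothing here casts doubt on last month's knockdown.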